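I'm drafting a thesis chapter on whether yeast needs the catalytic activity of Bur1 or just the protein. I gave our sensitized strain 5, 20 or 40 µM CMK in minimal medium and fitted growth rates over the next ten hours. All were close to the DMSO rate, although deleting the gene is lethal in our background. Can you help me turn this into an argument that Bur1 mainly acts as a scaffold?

Concluding that Bur1 is a scaffold would treat these cells as lacking kinase activity for ten hours, when they may have regained some after the first. Recovery in liquid can begin within about a cell cycle, even at high doses.

Test the requirement where inhibition can last for days. Equalize the sensitized strain and its parent, make threefold dilutions that reach separate colonies, and spot them on YPD containing either 10 µM CMK or 0.1% DMSO. Photograph them over three days at 30°C. If CMK stops only the sensitized strain, growth depends on catalytic activity. If that strain grows, titrate the drug in agar and establish that the allele responds before interpreting anything.

Next, add 20 µM CMK to log-phase cells and blot the phosphorylated Rpb1 linker, which is more specific than serine 2, at 0, 15, 60 and 90 minutes. Findings elsewhere are mixed, so this checks whether your cells actually recover. Should you repeat the curves, try supplying both strains with CMK every 20–30 minutes, and confirm that phosphorylation stays low.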